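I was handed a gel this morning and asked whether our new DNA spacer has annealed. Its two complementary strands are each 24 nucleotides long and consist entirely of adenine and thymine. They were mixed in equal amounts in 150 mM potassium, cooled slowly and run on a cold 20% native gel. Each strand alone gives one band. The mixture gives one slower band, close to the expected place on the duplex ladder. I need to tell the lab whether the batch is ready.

Can I take slower to mean two strands? That would be unsafe with repeated pairs of guanines, since a two-tetrad monomer can lag behind unfolded DNA purely through its loop arrangement. I would then want imino spectra, D2O exchange, melting curves and dilutions. But these strands contain no guanine, so they cannot make G-tetrads. The new band appears only when the partners meet, and it matches the expected size. I will read it as duplex, check that little free strand remains in that lane, and release the batch.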